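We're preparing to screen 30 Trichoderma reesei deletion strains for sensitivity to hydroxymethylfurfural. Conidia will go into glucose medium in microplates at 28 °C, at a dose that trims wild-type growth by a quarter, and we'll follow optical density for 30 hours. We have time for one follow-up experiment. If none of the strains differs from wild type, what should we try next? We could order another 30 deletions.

Before changing the candidates, notice that all 30 negatives would come through the same measurement. When an assay is blind to some kind of defect, every strain with that defect passes, and feeding it new strains repeats the omission.

Your readings cover only the early submerged life of a fungus that goes on to grow as extending hyphae. In Neurospora crassa, certain deletions look normal in microplates although they are clearly sensitive to furfural on agar. The evidence is slim and the cause unknown, so for your fungus and compound this is only a suspicion. Still, you might be shelving good mutants.

Use the follow-up to compare formats on the same 30, and discard none on absorbance alone. Calibrate wild type separately in liquid and on agar, and choose a moderate and a strong dose for each. With three independent replicates and untreated controls, score germination, liquid lag and endpoint inhibition individually. On agar, wait out any stall and measure extension over several days. If the wells are missing something, some strains should lose proportionally more of their extension rate than wild type does. Drop only those that look normal in both formats.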